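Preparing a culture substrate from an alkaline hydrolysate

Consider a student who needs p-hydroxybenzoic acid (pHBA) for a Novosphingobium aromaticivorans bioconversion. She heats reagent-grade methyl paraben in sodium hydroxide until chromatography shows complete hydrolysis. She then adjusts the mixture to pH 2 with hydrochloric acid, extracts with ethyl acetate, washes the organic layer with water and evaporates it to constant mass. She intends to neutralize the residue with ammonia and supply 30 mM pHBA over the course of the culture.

Whether a residue can be neutralized directly depends on which acids were available for extraction. Alkaline wood liquors contain many, and those recovered at pH 2 can multiply the ammonia requirement enough to inhibit a culture. Such liquors call for a more selective separation.

Here the starting material is a single pure ester. Hydrolysis yields pHBA and methanol. The sodium chloride formed on acidification leaves with the aqueous layers, and evaporation removes residual methanol. The conventional workup is therefore appropriate.

The student should confirm the residue's content by HPLC and allow 0.414 g of pHBA per 100 mL of final culture. She suspends this in water and brings it to pH 7, which takes about 3 mmol of ammonium hydroxide. After sterile filtration, she adds it to the glucose-containing culture in three equal portions, waiting for each to be consumed so that pHBA remains below 20 mM. The feed contributes only about 30 mM ammonium, leaving room for pH control below the approximate 100 mM working limit.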